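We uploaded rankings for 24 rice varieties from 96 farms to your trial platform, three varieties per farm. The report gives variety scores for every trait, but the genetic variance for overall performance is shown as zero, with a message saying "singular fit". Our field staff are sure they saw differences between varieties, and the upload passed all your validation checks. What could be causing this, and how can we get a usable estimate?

The likeliest cause is too little information. Each variety appeared on only 12 farms, and "singular fit" means the model couldn't separate genetic variance from noise, so its estimate landed at zero. Real differences can still exist. Passing validation doesn't establish statistical power, and scores can be calculated even when they are very uncertain.

Overall performance may also mean different things to different farmers, or favour different varieties in different environments, so that visible differences cancel out. Less likely, best and worst or packet codes were swapped in some records.

Compare traits first. If nearly all have wide, overlapping score intervals, suspect replication. If yield or maturity separates varieties clearly, suspect differing preferences and compare major groups, such as upland and lowland farms. If even known early and late varieties come out wrongly, check about 20 original forms against the upload.

For a usable estimate, export the rankings and fit a Bayesian Thurstonian or Plackett-Luce model with a weakly informative prior on the genetic SD. Report the interval and try a second prior. If the answer moves much, use it only as a planning range.

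The lasting fix is about 25 to 30 appearances per variety, meaning 200 to 240 farms in total. You can build up to that by pooling with next season.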